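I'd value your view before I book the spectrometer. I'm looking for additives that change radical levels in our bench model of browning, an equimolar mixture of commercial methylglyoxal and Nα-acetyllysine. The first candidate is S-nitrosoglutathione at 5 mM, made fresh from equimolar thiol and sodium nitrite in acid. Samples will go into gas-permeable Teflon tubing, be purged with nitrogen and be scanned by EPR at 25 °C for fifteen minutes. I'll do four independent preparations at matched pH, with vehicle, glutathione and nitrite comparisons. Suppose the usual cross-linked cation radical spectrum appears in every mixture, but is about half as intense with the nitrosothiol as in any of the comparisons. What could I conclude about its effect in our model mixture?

The nitrosothiol brings acid and possibly leftover thiol and nitrite with it, so I would look at those first. Acid would slow the amine chemistry, while glutathione can bind methylglyoxal and reduce radicals. However, your pH is matched, and small residues could hardly halve the signal when the glutathione and nitrite comparisons do not.

Trace iron in the reagents could also alter radical turnover. But every mixture shares the same methylglyoxal and acetyllysine, and the comparisons cover metal arriving with the thiol or nitrite. To explain the drop, iron would have to act specifically with the nitrosothiol, perhaps by releasing nitric oxide or forming a nitrosyl complex. That would be a mechanism for the additive's effect, and a dinitrosyl iron signal near g = 2.03 would not be mistaken for your structured organic radical spectrum.

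The tubing lets nitric oxide out, and lets oxygen back in if purging stops, so keep nitrogen flowing during the scans. Oxygen exposure would then be low and alike throughout, and losing nitric oxide would more probably weaken the effect than create it.

You could conclude that your 5 mM S-nitrosoglutathione preparation roughly halves the cross-linked cation radical level in this mixture, under nitrogen at 25 °C over that period, and that neither precursor alone does so. Whether it slows radical formation, speeds removal or reduces eventual browning would be a further question. I would book the spectrometer.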